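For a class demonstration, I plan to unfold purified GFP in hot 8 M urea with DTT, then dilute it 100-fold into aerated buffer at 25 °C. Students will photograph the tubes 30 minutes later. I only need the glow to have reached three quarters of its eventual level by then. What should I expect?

Leftover urea is the usual worry, but your dilution leaves just 80 mM, too little to prevent refolding.

A subtler matter is that predicting from folding rates treats the entire rise as folding, and a model missing a process misassigns its contribution. GFP can gain 10–20% of its recovery at about 0.02 min⁻¹, probably through maturation of immature protein. Anyone reporting folding fractions must separate that phase and compare it with reoxidation after dithionite treatment.

Your threshold is met either way. Even the slower folding phase, near 0.15 min⁻¹, is about 99% complete at 30 minutes. If a fifth of the eventual signal were still entirely dark, you would have nearly 80%. Expect roughly 90% or more of the final glow, and run the demonstration as planned.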